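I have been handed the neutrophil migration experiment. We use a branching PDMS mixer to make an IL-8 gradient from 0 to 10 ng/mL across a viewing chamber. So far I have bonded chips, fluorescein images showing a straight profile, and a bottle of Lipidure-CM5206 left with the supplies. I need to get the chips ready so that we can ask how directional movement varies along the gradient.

Fluorescein cannot tell me whether IL-8 stays on the walls, so the mixer needs blocking. My instinct is Lipidure in ethanol, but that can leave PDMS about as sticky as before. I'll make it 0.5 wt% in ethanol/chloroform, 1:9 by volume. The swelling probably locks the polymer in, and the effect survives ethanol rinses and sterilising heat. I'll fill and empty only the mixer, in the hood, then dry until shape and weight settle. Since the evidence extends only to albumin, I'll measure IL-8 recovery before trusting the gradient.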